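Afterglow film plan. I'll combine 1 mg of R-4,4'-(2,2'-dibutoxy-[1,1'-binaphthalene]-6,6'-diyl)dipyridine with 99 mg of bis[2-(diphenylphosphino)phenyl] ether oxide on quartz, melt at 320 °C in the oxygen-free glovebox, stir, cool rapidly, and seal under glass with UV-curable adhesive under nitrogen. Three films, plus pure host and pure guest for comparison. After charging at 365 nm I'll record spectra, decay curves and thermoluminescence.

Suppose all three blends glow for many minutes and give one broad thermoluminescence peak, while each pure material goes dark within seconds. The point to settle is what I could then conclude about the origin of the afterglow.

The first question is whether the weighed compounds survive the melt, since a decomposition product could supply traps. The host is a robust aryl phosphine oxide, and the guest's weakest links are its butyl ethers. Rough bond-strength estimates put their cleavage far below a percent during a few minutes at 320 °C without oxygen. Some host may evaporate, but even a 10% loss only raises the loading to 1.1%. The binaphthyl may well racemize, which would matter for circularly polarized emission but leaves its energy levels unchanged. Wholesale conversion is therefore unlikely. Trace products cannot be excluded as traps, although identically melted pure films show that neither compound's products suffice alone.

The next question is where the absorbed energy waits. At 365 nm the guest absorbs most of the light, since the host is nearly transparent. A rigid host could simply protect guest triplets that are quenched in the neat solid, but such triplets last around seconds. Emission over many minutes, together with a thermoluminescence peak, requires a longer-lived store that heat can empty.

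Finally, the light could come from the glass or cured adhesive. These are also present in identically sealed pure films, which go dark, so any contribution is negligible.

The supported conclusion is that the long afterglow depends on combining guest and host, and arises from energy stored in traps and released thermally. The likeliest mechanism is photoinduced charge separation followed by slow detrapping and recombination, with the guest as emitter if the afterglow spectrum matches its emission. One broad peak is consistent with a spread of trap depths in a glass. It does not identify the traps chemically or distinguish electron transfer from two-photon ionization. Light-induced ESR and the dependence on charging intensity would address those further questions.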